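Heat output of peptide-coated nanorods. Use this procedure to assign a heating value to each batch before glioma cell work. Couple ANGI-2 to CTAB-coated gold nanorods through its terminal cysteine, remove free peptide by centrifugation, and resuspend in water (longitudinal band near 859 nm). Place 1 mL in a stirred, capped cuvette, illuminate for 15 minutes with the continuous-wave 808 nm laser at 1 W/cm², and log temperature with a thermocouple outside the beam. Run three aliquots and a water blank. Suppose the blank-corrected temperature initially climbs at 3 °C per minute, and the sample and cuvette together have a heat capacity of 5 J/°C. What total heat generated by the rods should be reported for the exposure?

I can get the starting power from the initial slope, because the sample is then near room temperature and losing almost no heat. Multiplying 5 J/°C by 3 °C per minute gives 15 J per minute, or 0.25 W. That is plausible for a beam of around a square centimetre, and 808 nm lies well within the broad 859 nm band.

If my total turned out wrong despite a flat blank and three matching aliquots, I'd suspect the assumption that this power lasts for 15 minutes. Rods that reshaped would shift their absorption away from the laser, identically in every aliquot. But continuous light at 1 W/cm² heats each rod only a tiny fraction of a degree above the surrounding water, unlike intense pulses. Even with no heat loss, the bulk could rise only 45 °C, to about 65–70 °C, and it will actually stay cooler. That is too mild and brief for substantial reshaping.

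I'd also consider aggregation, since washing removes stabilising CTAB. To matter, it would have to change absorption at 808 nm appreciably during the run. These rods are peptide-coated, stirred and in salt-free water, with their longitudinal band intact after washing, so I think that unlikely. Spectra taken before and after would confirm it.

The temperature curve will flatten, but I'd expect that from growing heat loss to the room while the rods keep producing heat at the same rate. Multiplying the final temperature rise by the heat capacity would give only the heat retained and would underestimate the total.

I would report about 225 J per 1 mL aliquot for the 15-minute exposure, from 0.25 W over 900 seconds, and state the gold concentration and illuminated area so that batches can be compared.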